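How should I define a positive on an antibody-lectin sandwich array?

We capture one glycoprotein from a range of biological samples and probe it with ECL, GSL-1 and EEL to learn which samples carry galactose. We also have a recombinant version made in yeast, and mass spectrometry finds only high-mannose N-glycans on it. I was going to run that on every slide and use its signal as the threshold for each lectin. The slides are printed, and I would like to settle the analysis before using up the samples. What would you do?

Best answer: A threshold taken straight from that yeast protein could label galactosylated samples as negative. All three of your lectins can bind a yeast glycoprotein showing only high-mannose N-glycans. With ECL and GSL-1, it can even outshine a galactosylated form. Lacking the textbook ligand does not make it a negative control, so choose controls by measured binding.

1. Make sure the capture antibody recognizes an unmodified peptide epitope, and oxidize and block its glycans. If the epitope survives it, boil samples for ten minutes in 0.5% SDS to release associated glycoproteins, then dilute into nonionic detergent.

2. Verify equal capture with an antibody probe. Titrate the samples and compare them where signal rises with input, because rankings can shift with concentration.

3. Make negatives from the test protein. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. PNGase F is an alternative for N-linked ligands. Include a mock digest, verify removal independently and recheck capture.

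4. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells, first investigating any control well above buffer-only spots. A positive must exceed the cutoff and lose signal on digestion.

5. Probe all samples with microvirin, which is selective for high-mannose glycans, or the broader ConA or GNL. Where these bind, your three lectin signals are ambiguous, and a mannose-rich sample could be miscalled as galactosylated.

6. Assign galactose only with galactosidase sensitivity or mass spectrometry. Loss after Endo H implicates high-mannose or hybrid glycans. Sugar competition shows that the binding site is involved without identifying the glycan.

These are standard precautions rather than a validated remedy. Evidence for the yeast binding is thin, its cause is unproven, and labs report mixed results. Check your preparation against buffer with each lectin, since it can still serve wherever it proves negative.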